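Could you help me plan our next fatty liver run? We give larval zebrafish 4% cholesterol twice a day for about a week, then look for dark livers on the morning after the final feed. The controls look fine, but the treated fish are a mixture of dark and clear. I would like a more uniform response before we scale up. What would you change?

The usual first move is to raise the cholesterol, but even 8% leaves many recently fed larvae clear. Change the scoring day instead. Opacity builds over about two days without food, and looking the next morning can hide a quarter or more of your responders.

1. Keep your present diet and matched sibling controls.
2. Two hours after the final feed, transfer both groups to clean water containing no food.
3. Wait a full 48 hours. This matters most, because 24 hours offers little improvement over no fast.
4. Image under anesthesia with constant lighting and camera settings. Record your visual call and the mean gray value of liver divided by adjacent muscle, where lower means darker.
5. Make sure the fasted controls are clear, and verify fat in a subset with Oil Red O.

This schedule comes from limited data, so follow several fish in separate wells at 0, 24 and 48 hours to see when your diets separate best. Describe the outcome as fasting-associated steatosis, giving the interval you used.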